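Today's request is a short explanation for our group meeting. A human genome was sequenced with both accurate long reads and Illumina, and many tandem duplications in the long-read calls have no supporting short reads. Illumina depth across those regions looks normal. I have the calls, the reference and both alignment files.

Normal depth cannot clear the sequencing, because it includes noisy reads and other repeat copies. Most such duplications have recognisable junctions that are rarely read correctly.

I'll build a verified long-read consensus for each allele and slide a read-length window across its breakpoints. What share of windows aligns better once I add the duplication to the reference? Below 0.3, I can call the junction uninformative. I'll also remap the short reads to that consensus and count perfect crossings. A share of at least 0.5, with counts far below those of supported duplications, points to poor sequencing.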